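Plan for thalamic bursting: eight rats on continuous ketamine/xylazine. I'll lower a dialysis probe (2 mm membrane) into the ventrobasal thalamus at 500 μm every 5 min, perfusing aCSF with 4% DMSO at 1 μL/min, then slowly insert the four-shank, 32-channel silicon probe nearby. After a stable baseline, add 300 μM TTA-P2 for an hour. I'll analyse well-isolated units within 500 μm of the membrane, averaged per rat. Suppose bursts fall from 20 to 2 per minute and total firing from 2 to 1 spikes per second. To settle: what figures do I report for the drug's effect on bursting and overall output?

TTA-P2 diffuses from the membrane and blocks the T-type calcium channels that generate thalamic bursts, leaving cells able to fire single spikes. Could probe damage mimic this? Insertion injury is greatest early, before the stable baseline, and a glial scar takes days to form. Neither fits a fall starting within the drug hour. Bursts also drop from about 17 to 3 per 100 spikes in units that keep firing, as expected from T-type block.

I will report a 90% reduction in bursting (20 to 2 per minute) and a 50% reduction in total firing (2 to 1 spikes per second), with confidence intervals from the paired per-rat values, n = 8.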